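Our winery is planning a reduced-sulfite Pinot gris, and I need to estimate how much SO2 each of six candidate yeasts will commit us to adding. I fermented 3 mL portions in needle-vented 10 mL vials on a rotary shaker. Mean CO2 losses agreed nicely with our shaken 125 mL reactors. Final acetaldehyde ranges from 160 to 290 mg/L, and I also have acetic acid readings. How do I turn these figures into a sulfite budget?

Each milligram of acetaldehyde binds about 1.45 mg of SO2, but applying that factor now would probably inflate your budget badly. Ordinary wine has roughly 20–80 mg/L acetaldehyde. Look at whether your acetic acid is also well above 0.2–0.6 g/L across the candidates. Both compounds climb steeply when just 3 mL is shaken in these vials, with aeration the likely cause. Matching the reactors' gas loss offers no protection against this.

Get new inputs from 5 mL ferments kept motionless at 24 °C, with six per yeast. This should give your tightest estimates. A shaken 5 mL fill often has less acetic acid than a motionless one, but its poorer repeatability would blur your choice.

Because reports from different labs conflict, run your original setup alongside for four of the yeasts. Confirm that concentrations and relative replicate spread really fall with the change.

Once sugar is under 1.5 g/L, multiply each yeast's mean acetaldehyde by 1.45. Allow for other binding compounds and your free SO2 target, and set the actual addition by measuring the cellar wine.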